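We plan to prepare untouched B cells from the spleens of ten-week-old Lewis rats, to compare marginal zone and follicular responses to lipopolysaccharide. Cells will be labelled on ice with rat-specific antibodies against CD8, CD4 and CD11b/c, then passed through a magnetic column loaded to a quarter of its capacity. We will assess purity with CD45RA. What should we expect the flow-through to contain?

The usual fear is that an overloaded column will leak unwanted cells, but at a quarter of capacity there is room to spare.

More important is that a single marker suffices to condemn a cell. A marker earns its reputation among the populations someone has examined, and others may turn out to share it. The standard typing PCR for Listeria shows this: some strains have gained or lost marker genes, give another serotype's bands, and get filed under the wrong name.

The column likewise files everything bearing CD4 as unwanted. Any B cells that share it will leave with the T cells, and a feeble response from those remaining could be mistaken for the nature of their subset.

In rats, unlike mice, most marginal zone B cells do carry CD4, nearly half at about T-cell levels. Expect a flow-through of good B-cell purity that keeps its follicular cells but lacks roughly half or more of its marginal zone cells, with the survivors biased toward low CD4. That loss is predicted from staining and hasn't been measured.

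Omit anti-CD4, remove T cells through CD3 or TCRαβ, and keep CD11b/c for myeloid cells. Count CD45RA-positive, HIS57-bright marginal zone cells and follicular cells before and after separation, and divide output by input for each. The two recoveries should be similar.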